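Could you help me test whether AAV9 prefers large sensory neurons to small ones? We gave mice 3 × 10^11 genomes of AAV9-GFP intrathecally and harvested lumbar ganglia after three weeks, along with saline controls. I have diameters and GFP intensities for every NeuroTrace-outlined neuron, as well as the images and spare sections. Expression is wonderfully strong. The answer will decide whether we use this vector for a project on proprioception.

Every cell in your table had to stain with NeuroTrace to get there. After this much intrathecal vector, some intensely green neurons may not, and if they are concentrated in one size class, your comparison is distorted.

Reopen coded, unsaturated images and search GFP for nucleated, neuron-shaped cells without outlines. Measure their diameters, set ambiguous profiles aside and apply a single saline-derived threshold throughout. Divide neurons at about 22 µm. Within each class and mouse, calculate 100 × (P + A)/(N + A), where N is the original count, P its positives and A the recovered positives. Show 100 × P/N too. This correction has not been validated, so see whether your conclusion depends on it, and use another neuronal marker to look for cells with neither signal.

Next, have adjacent hematoxylin and eosin sections graded blind for mononuclear cells and nodules replacing neurons. Compare neurons per section and size proportions with saline controls, since a class that lost transduced cells could look poorly targeted. With lesions present, you can describe preference only among surviving neurons. Quantifying the loss takes stereology.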